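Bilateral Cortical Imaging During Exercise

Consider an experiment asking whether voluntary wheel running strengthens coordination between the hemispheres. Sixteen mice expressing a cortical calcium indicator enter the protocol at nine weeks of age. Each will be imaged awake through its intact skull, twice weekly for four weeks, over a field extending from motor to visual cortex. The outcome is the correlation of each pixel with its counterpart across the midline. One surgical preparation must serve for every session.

Cover the skull with Norland Optical Adhesive 61 (NOA61) and a glass coverslip. Because this adhesive solidifies only under ultraviolet light, the surgeon can perfect the window before committing to it. Conventional cyanoacrylate and methacrylate cure spontaneously, trapping air and developing drying blemishes that may emerge too late for repair. Every pixel so hidden removes its opposite partner from the analysis as well.

Leave the bone chemically untreated. EDTA makes no measurable difference to vessel visibility, and the striking transparency produced by urea-ethanol and detergent usually fades within weeks.

Begin by gluing a head plate around both hemispheres on clean, dry bone, with no glue inside the field. Pause about ten minutes to prevent wet glue from mingling with the NOA61. Dispense a small amount at the center only, since a filled well clings to the rim and forms an uneven surface. Remove bubbles and lay down a coverslip approximately 10 mm in diameter and 0.15 mm thick. Fill the peripheral gaps with a fine tool without soiling the upper face.

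The decisive step comes next: examine the window under magnification and work out every remaining bubble. Then shield the eyes and cure to a solid. Two to five minutes at 310–330 nm is a starting point to confirm on a test drop, and longer exposure adds unwanted heat. Fit a cap before cementing around the plate, and replace it after each session.

Assess the window on the day of surgery and at least weekly. Artifact coverage is obscured area divided by window area. Clarity is the percentage of vessel pixels after Otsu thresholding of a 530 nm image, with rim and artifacts masked. Discard obscured pixels in mirror pairs.

These checks matter because the evidence is thin and laboratories disagree, with some obtaining months of use from conventional cements. Slight haze may develop after two weeks, older skulls may clear less well, and cellular imaging remains untested.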